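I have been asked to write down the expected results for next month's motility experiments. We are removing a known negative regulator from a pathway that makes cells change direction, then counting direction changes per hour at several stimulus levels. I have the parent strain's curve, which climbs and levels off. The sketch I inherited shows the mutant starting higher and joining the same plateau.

I trust only the left side of that sketch. Switching frequency need not keep pace with kinase activity, and a strongly stimulated pathway without its brake may stop switching altogether. I will draw a second possibility that starts high, crosses the parent curve and falls toward the kinase null. Whether our pathway does this needs testing, so I want all three strains measured from zero through the plateau. If the mutant collapses, I will also remove a nonessential amplifier. Restored switching would point to excess signal, whereas too little signal predicts no recovery.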